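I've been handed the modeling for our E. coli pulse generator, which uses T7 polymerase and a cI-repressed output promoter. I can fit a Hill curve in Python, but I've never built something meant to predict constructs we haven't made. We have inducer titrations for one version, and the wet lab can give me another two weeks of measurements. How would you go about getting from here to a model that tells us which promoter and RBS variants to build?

I'd build a small ODE model in which each part has its own parameters, and spend the two weeks on time courses and a few variants. Titrations alone can't determine pulse timing or tell you what swapping a part does.

1. Agree on the target peak height, peak time and final level, and on which parts can change.
2. Assuming T7 polymerase drives both cI and the output, model polymerase, cI, immature reporter and mature reporter. Make output production β + αx^m / [1 + x^m + (R/K_R)^n] + δx, where R is cI and x is polymerase level divided by the promoter's activation constant, K_A. Share background β, maximum α and fitted exponent m across promoters, and K_R, n and δ across those with the same operator arrangement. The δx term is leak that extra cI can't remove, so stronger promoters or more polymerase raise the final level. This is an empirical steady-state form, so check it against your time courses. Let RBS strengths scale production, and fix dilution and maturation from measurements or published values.
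3. In week one, measure the existing circuit at about six inducer levels in triplicate, reading fluorescence and OD every 5 to 10 minutes. Include reporter-free cells and a version without functional cI, which separates activation from repression. Get δ from the plateau at saturating cI.
4. Start cloning immediately, or use existing variants, so that week two covers four to six constructs spanning at least tenfold in cI expression and a few output promoters. Measure part strengths in context where possible, since RBS calculators can be off severalfold. Get each K_A from unrepressed output at subsaturating polymerase.
5. Fit all the data together with SciPy's solve_ivp and least_squares, using log parameters and many starting points. Express cI in units of its repression threshold, because you can't determine both separately.
6. Hold out two variants and predict them. If that works, simulate every available combination across your acceptable fits, and build five to ten that meet the target under most of them.

Expect the output RBS mainly to set height, while cI expression changes both width and height. If the held-out predictions fail, check for growth burden, and use the model to choose the range for a small cI RBS library instead.

A stable reporter can make a pulse look like a plateau, so inspect the production rate too, calculated as the slope of background-corrected fluorescence divided by OD.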